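Can you lose an effect while keeping the group responsible? Mass spectrometrists can. In one variant of alpha-1-antitrypsin, a fucose sugar favours binding to elastase. Trimming the sugar chain's tips to simplify the spectrum erases that advantage, probably because the fucose works by positioning them. A group's effect can depend on its neighbours, which brings me to your proposal.

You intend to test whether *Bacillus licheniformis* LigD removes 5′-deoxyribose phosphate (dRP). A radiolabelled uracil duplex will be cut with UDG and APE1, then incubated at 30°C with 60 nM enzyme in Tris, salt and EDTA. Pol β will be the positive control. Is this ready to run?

You too have kept the reacting group but lost its neighbour. Without adjoining contacts, a capable protein may never engage productively. Your dRP borders a one-nucleotide gap that this buffer leaves open. Unlike Pol β, *B. subtilis* LigD needs that gap filled before release is detectable, probably so that the DNA ends abut. For your enzyme this is only a suspicion, but a blank lane could make you dismiss a real lyase.

Please replace the EDTA with about 0.6 mM MnCl₂, even though the chemistry is metal-independent, and compare no nucleotide, 10 µM templated dNTP and 10 µM matching NTP. Also test a pre-filled nick with a dangling dRP. If filling matters, release should appear there and in the nucleotide lanes, but not at the open gap.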